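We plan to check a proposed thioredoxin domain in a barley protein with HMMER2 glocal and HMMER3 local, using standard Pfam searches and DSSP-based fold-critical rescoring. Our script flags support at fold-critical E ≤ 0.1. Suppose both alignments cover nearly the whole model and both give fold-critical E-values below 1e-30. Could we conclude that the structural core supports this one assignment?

You're judging two searches by one yardstick, which can mislead when they differ in what they let through to be scored. HMMER3's reported wrong hits look stronger after rescoring than HMMER2's, probably partly because they are preselected fragments. Excluding 99% of them takes a cutoff near 1e-9, versus about 1e-6 for HMMER2, so 0.1 is generous for either.

For that to change a decision, though, the hit must fall somewhere between the generous cutoff and the strict one. Yours would clear even the stricter figure by more than twenty orders of magnitude, and you aren't asking which program gives stronger evidence. A thousandfold shift would leave the answer untouched. Yes, you could report that the core supports the assignment, giving both E-values and the coverage as usual.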